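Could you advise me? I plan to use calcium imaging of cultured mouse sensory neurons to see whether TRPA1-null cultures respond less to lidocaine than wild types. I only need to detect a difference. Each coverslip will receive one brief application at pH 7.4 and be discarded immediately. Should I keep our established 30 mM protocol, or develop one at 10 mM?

People usually worry that 30 mM kills cultured neurons, but yours need not survive beyond one brief recording.

You are, though, deleting one source of a signal that has others, and those can cover for it. In fly neurons, axonal calcium can look normal after spiking has almost stopped, probably sustained by slow depolarisations.

Such cover defeats an experiment when it closes the gap between groups. That happens with CGRP release from sciatic nerve. Losing TRPA1 or TRPV1 removes over 90% at 10 mM, but at 30 mM wild-type release falls and channel-independent release, partly from calcium stores, erases the difference.

Your readout is calcium imaging, which still detects TRPA1 loss at 30 mM, although some neurons respond without either channel. Since detection is your aim, keep the established protocol and compare the genotypes as usual.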